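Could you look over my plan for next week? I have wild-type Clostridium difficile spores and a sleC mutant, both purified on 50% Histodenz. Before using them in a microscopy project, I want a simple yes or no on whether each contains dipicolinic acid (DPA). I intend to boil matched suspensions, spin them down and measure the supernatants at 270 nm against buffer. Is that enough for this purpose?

Yes, use the absorbance assay as you have planned it.

A boiled reading becomes misleading with C. difficile mutants such as spoVAC and dpaAB. Those spores contain almost no DPA, yet their supernatants can absorb strongly at 270 nm whether or not they have been boiled. Work on them needs an unboiled control from each preparation and confirmation by terbium fluorescence. Your samples are wild-type and sleC spores purified on 50% Histodenz, which lack that elevated background. A270 is a reasonable way to detect their DPA.

Suspend about 2 × 10^7 spores of each strain in 1 ml of the same buffer, and boil for an hour. Pellet the spores and draw off the supernatants without disturbing the pellets. Zero the spectrophotometer on that buffer, then read both samples at 270 nm in a quartz or other UV-transparent cuvette. Wild type serves as your positive control for release. If both strains read clearly above the blank, score both as containing DPA and move on to the microscopy.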